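Near a gene's transcription start, a bound protein can escape antibody-based mapping, possibly because other machinery obstructs its capture. A second map made on that principle tends to omit the same sites, so directly controlled genes are confidently called indirect.

Similarly, a cell's protein export can be timed by freeing a tethered cargo with biotin. After long starvation this can look slow while other assays look normal, possibly because release lags. More cargoes on that tether cannot settle it. Both confirmations inherit the original weakness.

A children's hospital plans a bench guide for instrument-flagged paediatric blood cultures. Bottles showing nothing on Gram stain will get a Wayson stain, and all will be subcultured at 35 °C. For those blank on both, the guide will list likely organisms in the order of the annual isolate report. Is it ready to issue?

Here too, two tests share a step, and whatever defeats that step accumulates among their joint misses. Both stains need visible cells in a drop, as both maps need capture, so the guide may underrate an uncommon group that repeatedly escapes.

In adult bottles, limited evidence makes about half the doubly missed isolates yeasts, mostly Candida albicans. For children this is only a suspicion, so hold the ranking. Using a year's subculture identifications, count each group's isolates seen on Gram, seen only on Wayson, and missed by both. Calculate its miss rate after each stain, and order the guide by share of double misses.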